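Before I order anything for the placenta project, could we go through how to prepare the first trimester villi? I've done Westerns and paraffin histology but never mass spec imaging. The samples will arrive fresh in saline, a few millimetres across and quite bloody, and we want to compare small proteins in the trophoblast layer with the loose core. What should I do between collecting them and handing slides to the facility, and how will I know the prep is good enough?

Keep them unfixed and cold, and aim to freeze within 30 minutes. Rinse off blood in cold PBS, remove clots, dip in 150 mM ammonium formate and embed in 2% carboxymethylcellulose, avoiding OCT. Freeze over dry ice-cooled isopentane and store at minus 80 °C.

Cut 10 to 12 µm sections onto the facility's ITO slides. Wash for 30 seconds each in 70% and 100% ethanol, two minutes in Carnoy's, then twice in 100% ethanol. Surface tension may crack the loose core on air drying, so photograph a pilot section wet and dry. If it splits, take a neighbouring section, still under ethanol, to an electron microscopy unit for critical point drying, and compare cracking and protein signal.

Ask for 10 to 20 µm pixels, since trophoblast is thin. The prep is good enough when H&E afterwards shows intact cores and attached trophoblast, haemoglobin doesn't dominate, and neighbouring sections reproduce the differences between layers.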